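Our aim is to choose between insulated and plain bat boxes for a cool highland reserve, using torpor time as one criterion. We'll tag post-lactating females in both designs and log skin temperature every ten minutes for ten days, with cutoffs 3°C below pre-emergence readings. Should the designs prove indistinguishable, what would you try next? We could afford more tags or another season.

Before buying either, consider that each subject is scored against a benchmark assumed to be normal under both treatments. If one treatment lowers the benchmark, the comparison is biased, and replication only repeats the bias. Virologists face this when they score entry into cells against a supposedly universal control. Some cell lines resist that control, probably by blocking its particular route, and their other scores come out inflated.

Your benchmark is the pre-emergence reading. If the plain boxes leave bats colder, their occupants may have the lowest cutoffs and the most uncounted torpor. You could then declare two different designs equivalent.

I would first rescore the data you collect. At cool sites, bats can show low skin temperatures for days and even on leaving, so neither the pre-emergence reading nor the mode is dependable. Calculate each female's 80th percentile across all ten days and put her cutoff 3°C below it. Inspect every trace to confirm that the percentile is among truly warm readings, which needs more than roughly a fifth of them to be warm. Where it isn't, give the duration as a lower bound. Finally, compare the boxes by daily minimum skin temperature, which needs no cutoff and should help show whether the scoring was concealing a difference.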